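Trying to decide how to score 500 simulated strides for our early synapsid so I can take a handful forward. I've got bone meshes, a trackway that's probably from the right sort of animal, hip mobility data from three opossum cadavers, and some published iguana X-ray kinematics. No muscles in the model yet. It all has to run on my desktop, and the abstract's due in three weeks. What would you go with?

I'd use a kinematic filter followed by a simple ranking, leaving muscles for later. Sample about 50 poses per stride and reject strides with bone interpenetration or disarticulation, allowing for cartilage. Meshes decimated to a few thousand faces should keep this to an overnight run, but time ten strides first.

Rank the survivors by foot placement error against the trackway, scaled to your animal, with a generous tolerance because the trackmaker is uncertain. Use opossum mobility and iguana kinematics only as plausibility checks, since scoring on either favours that animal's posture. Three cadavers can miss poses used in life, so don't drop a stride just for exceeding their range by about as much as they differ from one another. If you have iguana meshes, check that its real stride passes your filter.

Take forward five good but distinct strides that stay near the top when cartilage thickness and track scale vary. If too many tie, prefer those needing the least joint excursion.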